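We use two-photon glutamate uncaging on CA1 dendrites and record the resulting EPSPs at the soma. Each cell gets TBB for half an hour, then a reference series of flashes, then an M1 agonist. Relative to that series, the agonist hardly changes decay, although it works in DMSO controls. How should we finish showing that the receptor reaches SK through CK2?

Those reference flashes came after TBB, which can slow decay even when SK is blocked. Dividing by already lengthened responses can make continuing SK inhibition look abolished. Evidence across laboratories is mixed, so follow raw decay during TBB wash-in, also under apamin.

To test CK2, record tails after 100 ms steps from −50 to +10 mV, sequentially in baseline solution, agonist and 100 nM apamin. Ask whether TBB, relative to DMSO, brings (I_agonist − I_apamin)/(I_baseline − I_apamin) closer to 1. Remember that somatic currents may miss regulation confined to spines.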